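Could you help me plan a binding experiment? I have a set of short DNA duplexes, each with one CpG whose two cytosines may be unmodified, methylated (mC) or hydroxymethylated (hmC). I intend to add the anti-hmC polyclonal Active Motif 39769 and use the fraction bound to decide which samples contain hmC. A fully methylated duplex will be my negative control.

Your DNA will still be double-stranded when it meets the antibody, so the cytosine opposite each hmC matters. On short duplexes, this polyclonal binds hmC/mC and hmC/hmC but barely binds hmC facing unmodified C. You would score those samples as lacking hmC. Your methylated control would look clean and give no warning, because it only tests whether mC is mistaken for hmC.

Take the partner strand out of the measurement. Fully denature every sample and control, immobilise the strands on a membrane before they can pair again, and only then add the antibody.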